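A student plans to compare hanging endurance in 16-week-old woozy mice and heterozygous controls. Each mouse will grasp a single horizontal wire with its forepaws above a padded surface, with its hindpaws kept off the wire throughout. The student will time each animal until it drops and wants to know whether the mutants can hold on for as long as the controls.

A hasty report might dismiss these fall times as uninformative by borrowing a lesson from the inverted grid. There, woozy mice hang about as long as controls but pause more and release their hindlimbs far less often, so those behaviors need scoring alongside latency. In this test, however, the hindpaws never hold the wire. There are no hindlimb releases or climbing pauses to score, and time spent hanging answers the question directly. Use the same cutoff for every mouse, time the trials blind to genotype, and compare latency to fall as usual.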